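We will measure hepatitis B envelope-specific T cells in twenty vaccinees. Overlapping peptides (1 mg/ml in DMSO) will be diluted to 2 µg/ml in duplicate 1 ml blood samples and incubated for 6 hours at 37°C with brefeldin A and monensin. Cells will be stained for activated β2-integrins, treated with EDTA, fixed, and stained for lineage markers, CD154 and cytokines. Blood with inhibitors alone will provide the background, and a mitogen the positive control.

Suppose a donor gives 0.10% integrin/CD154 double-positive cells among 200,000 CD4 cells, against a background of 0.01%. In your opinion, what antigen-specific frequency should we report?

Your counts correspond to about 200 double-positive cells in the stimulated sample against about 20 in an equally sized background sample. That is a clear separation, and requiring both integrin activation and CD154 makes it good evidence of recent antigen recognition.

One possible concern is that the background tube lacks DMSO. Diluting 1 mg/ml to 2 µg/ml is a 500-fold dilution, giving 0.2% DMSO. To explain the result, that would have to raise double-positive events about tenfold. Such a concentration is generally well tolerated over six hours and is not expected to induce CD154 together with integrin activation. Matching the solvent would be tidy, but even a doubled background would only move the net result from 0.09% to 0.08%.

The EDTA step also deserves a thought, because the active integrin conformation depends on divalent cations. Chelation can release a ligand-based probe such as multimeric ICAM-1, whereas an already bound conformation-specific antibody can remain attached while EDTA disperses cell aggregates. You stain before adding EDTA, and a distinct double-positive population indicates that the label survives, with the mitogen control providing a further check. Loss of label would not create the peptide-dependent excess. The secretion inhibitors retain CD154 inside the cells, which suits staining after fixation with the usual permeabilization for cytokines.

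I would report a background-subtracted frequency of 0.09% of CD4 T cells, or about 900 per million, with the raw 0.10% and the 0.01% background alongside. Describe these as hepatitis B envelope-specific CD4 T cells detected by activated β2-integrin and CD154 co-expression after six hours of stimulation.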